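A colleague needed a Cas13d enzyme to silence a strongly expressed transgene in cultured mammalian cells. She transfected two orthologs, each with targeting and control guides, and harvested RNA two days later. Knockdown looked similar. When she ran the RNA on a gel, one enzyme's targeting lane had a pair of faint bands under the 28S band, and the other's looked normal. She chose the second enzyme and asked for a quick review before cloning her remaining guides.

The gel does not support this choice, and the rejected enzyme should be reinstated. Those bands may reflect a substrate preference of CasRx and its derivatives. An enzyme such as hfCas13d can occasionally produce them while changing little else, whereas DjCas13d can give a perfect lane while altering hundreds of genes. Her ranking could therefore be backwards. An RNA integrity number would not rescue it, and neither would checking whether the Cas13 protein depletes itself, since neither reliably follows transcriptome damage.

She should instead watch what happens to a message that no guide targets.

First, she should place both enzymes in the same backbone with mCherry, expressed from a separate cassette or through a 2A peptide. The spacers should match, and each ortholog needs its own direct repeat.

Next, she should transfect three or four replicates of each enzyme with targeting and non-targeting guides, using her most abundant intended target. At 48 hours, she should measure knockdown and image mCherry at one fixed exposure.

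After subtracting background, she should divide each enzyme's targeting signal by its own non-targeting signal. Provided knockdown is comparable, the ratio closest to one wins. The enzyme-by-guide interaction in a two-way ANOVA shows whether the gap exceeds replicate noise.

She should then blot a shared tag in the non-targeting wells, because equal DNA can give quite unequal protein. If the more damaging enzyme is the scarcer one, excess expression is ruled out. Otherwise, she should reduce its plasmid, make up the mass with filler DNA and repeat.

Finally, a tie or a critical decision calls for triplicate RNA-seq against each enzyme's own control, counting genes that move at least 1.4-fold either way at adjusted p below 0.1. Support for the reporter is narrow and rests on overexpressed targets. It may not separate enzymes on weak targets, and viral delivery is untested.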